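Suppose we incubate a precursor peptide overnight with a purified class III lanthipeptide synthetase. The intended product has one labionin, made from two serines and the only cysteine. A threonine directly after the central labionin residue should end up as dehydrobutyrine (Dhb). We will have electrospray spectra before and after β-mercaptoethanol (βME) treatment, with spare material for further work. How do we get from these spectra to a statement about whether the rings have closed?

Start with what changes the mass. Each dehydration removes water, turning serine into dehydroalanine (Dha) or threonine into Dhb. Cyclization changes nothing, so three products weigh the same: the open chain, a lanthionine with one Dha left over, and the labionin.

βME adds 78.01 Da at a reactive dehydro residue. That shift would identify the first two products only if Dhb, which all three contain, were inert. But in at least one scaffold, Dhb at this position in a labionin adds βME under mild conditions, roughly a third in one hour and most in five. The same Dhb in a linear analogue stays unreacted. Other scaffolds need checking, so we must allow that all three products could give an adduct. The procedure follows from this.

First, treat 10 µM peptide with 10 mM βME in 20 mM Tris-HCl, pH 8.0, at 37 °C, and measure at one and five hours. Record the result as reactivity, without converting it to a fraction uncyclized.

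Second, use the fact that only the open chain has free cysteine. Treat a separate aliquot with iodoacetamide and look for +57.02 Da. Also look for suppressed MS/MS fragmentation within the rings.

Third, separate the two closed forms. Both have consumed their cysteine, so hydrolyze, derivatize and use LC-MS to distinguish labionin from lanthionine plus Dha.

To see whether the ring affects our Dhb, replace the ring-forming serines and cysteine with alanine, confirm threonine dehydration, and treat that analogue alongside. Because it lacks Dha, an adduct on the cyclized peptide alone fits either reactive Dhb or leftover Dha until the structure is settled. Leave the threonine in place, since alanine or serine there gives lanthionine in the known scaffold.

If cysteine is blocked, ring fragmentation is suppressed and the hydrolysate shows labionin rather than lanthionine, we call the product cyclized, however much βME it adds.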